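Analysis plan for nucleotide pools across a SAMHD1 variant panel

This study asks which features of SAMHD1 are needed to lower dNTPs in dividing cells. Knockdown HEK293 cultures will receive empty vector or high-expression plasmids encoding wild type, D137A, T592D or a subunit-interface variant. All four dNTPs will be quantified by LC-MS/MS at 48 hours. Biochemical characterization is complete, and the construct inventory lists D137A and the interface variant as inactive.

Add the catalytic mutant D207N as the null control, and treat D137A and the interface variant as potentially active in cells. Both have regulatory defects, which can silence a purified enzyme without preventing depletion during overexpression. Using either to define zero activity could hide its contribution and understate that of wild type.

1. **Record predictions by defect.** D207N should resemble empty vector, D137A should fall between vector and wild type, and T592D should resemble wild type. The interface variant may also lower pools.

2. **Run a pilot.** The supporting evidence is narrow, and laboratories have obtained mixed results. We will check the ordering in our cells before assuming any effect size.

3. **Match expression.** We will adjust plasmid amounts until immunoblots show comparable SAMHD1 levels, keeping total DNA constant.

4. **Quantify retained depletion.** For each dNTP, we will compute R = (empty vector − mutant) / (empty vector − wild type), provided the controls are clearly separated. Values of zero and one indicate no depletion and wild-type depletion, respectively. Intervals will come from independent transfections, and each mutant will be compared with both controls. Because pools also reflect synthesis and consumption, R will not be reported as relative catalytic rate.

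5. **Validate the scale.** D207N must give R near zero before other variants are interpreted. Single-nucleotide incorporation will provide a second ranking.

6. **Investigate residual depletion.** Where a regulatory mutant has R above zero, we will reduce expression toward endogenous levels to test compensation by abundance. Repeating the experiment in knockout cells will test for help from endogenous subunits. Both explanations remain hypotheses.

7. **Limit the conclusions.** Any downstream phenotype will receive its own assay. Findings will apply to overexpression in cycling cells and will not be extended to native expression or nondividing cells.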